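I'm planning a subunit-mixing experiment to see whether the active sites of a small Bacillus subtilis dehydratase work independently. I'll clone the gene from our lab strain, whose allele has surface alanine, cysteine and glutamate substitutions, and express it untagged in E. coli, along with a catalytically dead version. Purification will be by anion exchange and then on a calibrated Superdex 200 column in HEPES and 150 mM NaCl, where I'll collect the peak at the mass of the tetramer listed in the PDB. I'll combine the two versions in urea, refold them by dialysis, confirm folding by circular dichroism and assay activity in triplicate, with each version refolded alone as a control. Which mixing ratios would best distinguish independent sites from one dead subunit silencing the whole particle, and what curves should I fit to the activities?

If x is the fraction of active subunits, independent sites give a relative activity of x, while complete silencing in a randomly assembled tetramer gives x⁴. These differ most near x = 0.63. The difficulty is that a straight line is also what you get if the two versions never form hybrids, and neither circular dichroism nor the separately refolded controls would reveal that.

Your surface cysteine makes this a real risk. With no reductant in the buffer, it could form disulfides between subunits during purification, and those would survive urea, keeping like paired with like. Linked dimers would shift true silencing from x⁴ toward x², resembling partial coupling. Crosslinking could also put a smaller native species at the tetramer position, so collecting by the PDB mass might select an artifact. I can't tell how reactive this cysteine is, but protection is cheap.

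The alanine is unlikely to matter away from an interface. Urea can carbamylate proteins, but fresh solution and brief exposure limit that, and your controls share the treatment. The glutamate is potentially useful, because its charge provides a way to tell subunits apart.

What actually measures the exponent, though? The column reports hydrodynamic size, so a compact or dissociating larger assembly could elute like a tetramer, and rapidly exchanging species could share one peak. The PDB entry may describe a different allele. Neither fixes your subunit count, even with the cysteine reduced.

Keep 1 mM TCEP present from lysis through refolding, and collect the main enzyme peak wherever it runs. Before the activity series, use native mass spectrometry on both refolded versions and a 1:1 refold, labeling the dead protein with nitrogen-15 to resolve hybrids. Include samples with and without reductant, at several concentrations approaching that of the assay.

Then assay x = 0, 0.25, 0.5, 0.65, 0.8, 0.9 and 1 at constant total protein, normalized to refolded active enzyme. Compare A = x with A = xⁿ using the measured count, or a sum weighted by each species' share of subunits if several coexist. Read a straight line as independence only if hybrids formed.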